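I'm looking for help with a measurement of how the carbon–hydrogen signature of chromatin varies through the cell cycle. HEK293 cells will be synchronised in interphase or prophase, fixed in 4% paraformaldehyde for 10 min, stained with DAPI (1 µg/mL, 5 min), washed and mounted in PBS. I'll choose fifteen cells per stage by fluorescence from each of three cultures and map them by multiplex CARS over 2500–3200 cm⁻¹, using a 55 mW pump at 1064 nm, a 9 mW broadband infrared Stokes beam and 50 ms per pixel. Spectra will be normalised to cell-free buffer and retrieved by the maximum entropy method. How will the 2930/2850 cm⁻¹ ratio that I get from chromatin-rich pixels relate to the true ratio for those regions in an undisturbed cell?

Let's start with what makes the ratio. The 2930 cm⁻¹ band comes mostly from protein CH₃ groups, with some nucleic acid contribution, while 2850 cm⁻¹ reports CH₂ chains and is weak in chromatin. Could DAPI add to either? It has no aliphatic CH groups, and its aromatic stretches lie above 3000 cm⁻¹. Even at a generous one dye per twenty base pairs, we have roughly a thousand DNA and histone C–H bonds for each dye molecule. Its ultraviolet absorption gives little resonance enhancement here, and any multiphoton fluorescence is blue, far from our anti-Stokes signal at about 795–840 nm. We can dismiss it.

Next we ask whether preparing and scanning the cell changes its composition. Brief paraformaldehyde fixation adds some methylene bridges and loses some small solutes, but both are minor beside the retained protein and DNA, and we use no detergent or alcohol to extract lipid. Absorption at 1064 nm is weak, so we expect heating of roughly a kelvin or so in PBS, too little to alter those bands.

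Finally, we look at the reference. Buffer has a water band whose tail reaches the CH region, so it is not perfectly non-resonant. It varies smoothly across our 80 cm⁻¹ gap, however, and should give a modest bias, largely shared by both stages. Because 2850 is a weak shoulder, we should use one consistent baseline correction after retrieval and average the chromatin spectra before dividing.

We should thus get a reasonable approximation to the undisturbed ratio for those regions, with 2930 clearly dominant, and the comparison between stages will be firmer than the absolute number. The ratio describes everything in the focal volume, so we should choose pixels away from nucleoli and the nuclear edge when attributing it to chromatin.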